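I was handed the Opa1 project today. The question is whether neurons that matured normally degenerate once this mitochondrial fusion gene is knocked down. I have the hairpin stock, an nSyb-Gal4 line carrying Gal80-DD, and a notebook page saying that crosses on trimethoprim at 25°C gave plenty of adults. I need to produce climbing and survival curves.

Plenty of adults tells me only that they could eclose. The repressor is incomplete at 25°C even with drug, so their neurons may have been short of Opa1 all along. I need cool rearing as well.

I will set the Opa1 and control-hairpin crosses on 1 mM trimethoprim at 18°C and block out three weeks. Pupae stay cold. Each day's new adults go onto normal food at 25°C.

What would convince me that they started healthy? I want day-1 climbing level with controls, from at least five vials of 10–15 males per genotype, before continuing weekly. I also want to see the mitochondria, since fragmentation could appear without any detectable reporter. I will use an antibody, so that labeling does not depend on Gal4, and compare larvae at both temperatures, on and off drug, then day-1 and aged brains. Reporter staining on days 1 and 7 will show whether expression came on.

I cannot assume this works for my hairpin until those results are in. Even then, I will claim only greatly reduced knockdown during development.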